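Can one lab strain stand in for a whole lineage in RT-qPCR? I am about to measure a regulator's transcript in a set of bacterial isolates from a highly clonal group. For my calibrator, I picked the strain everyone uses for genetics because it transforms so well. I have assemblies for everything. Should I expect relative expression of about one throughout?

The words "transforms so well" deserve attention. Strains often earn that reputation by lacking a restriction-modification system, and so they also lack its methylation. These systems frequently travel on mobile elements, which core-genome clonality does not capture.

For example, SagCOH1II occurs in about 90% of CC17 group B Streptococcus, where it restricts incoming DNA and turns up nanR through methylation. BM110 has no copy and expresses nanR like a knockout of the system, making normal isolates look elevated.

Start by searching all your assemblies, especially the calibrator's, for intact systems. Verify activity with a digest that the methylation should block, and inspect your gene's upstream region for the recognition motif. At prevalence p, anticipate n × p carriers among n independent isolates. Set dilutions using a cDNA series from one carrier and one noncarrier, run both every time, and compare normalized expression between the two groups of isolates.

Your ratios could still be near one, since most methylation sites have no detectable transcriptional effect. If noncarriers disagree with a noncarrying calibrator, look for another explanation.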